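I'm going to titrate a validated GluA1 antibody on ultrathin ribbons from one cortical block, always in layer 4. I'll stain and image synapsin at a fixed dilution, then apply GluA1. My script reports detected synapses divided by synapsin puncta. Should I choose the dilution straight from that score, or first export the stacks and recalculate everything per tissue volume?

Regional variation would be most people's concern, but you are staying within one layer of one block.

I would also ask of any ratio whether the treatment can move its denominator. In a virus-free influenza reporter assay, extra polymerase can improve a normalised score while output drops, because the reference drops too. Dividing by the titrated antibody's own puncta has a related weakness: both counts shrink with dilution, leaving a flat fraction while synapses vanish.

Your denominator, though, is recorded before GluA1 touches the sections, so it cannot respond. If you detect half as many synapses, your score halves.

Use the score directly. It already tracks synapse density, which is the right basis for choosing a dilution. Run fivefold steps from 1:25 with one detection cutoff, and take the most dilute stain that keeps the score near its plateau.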